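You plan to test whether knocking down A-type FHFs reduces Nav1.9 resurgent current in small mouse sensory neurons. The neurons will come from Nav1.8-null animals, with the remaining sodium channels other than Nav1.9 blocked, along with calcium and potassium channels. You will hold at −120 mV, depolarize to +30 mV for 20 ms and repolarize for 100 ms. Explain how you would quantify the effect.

**Model answer.** Contamination by other channels is the obvious concern, but the knockout and blockers address it. However, isolating one molecule does not isolate one process. When several processes yield the same signal, assigning all of it to one gives an overestimate, worst where that process is weakest. Thus nitrite overstates early benzene breakdown in dilute microbial cultures, probably because bystanders produce it while consuming medium additives.

Here the shared signal is inward current. Human Nav1.9 in HEK293 cells produces, without FHFs, a nondecaying current that develops over tens of milliseconds and is probably window current. If the native mouse channel does too, a whole-step maximum could survive knockdown and wrongly suggest that FHFs are unimportant.

In the human channel, FHF-mediated resurgence peaks in about 2 ms. I would check that timing in neurons by overlaying normalized control and knockdown traces, especially near −85 mV. I would also repolarize for 1 s, during which resurgence should decay while the slow current persists. I would then fix an early interval between the tail and the slow rise, provisionally starting at 4 ms, and express its leak-subtracted maximum as a percentage of peak transient current. I would report the late current separately and leave it unsubtracted, because removing current that develops after the peak should underestimate resurgence.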